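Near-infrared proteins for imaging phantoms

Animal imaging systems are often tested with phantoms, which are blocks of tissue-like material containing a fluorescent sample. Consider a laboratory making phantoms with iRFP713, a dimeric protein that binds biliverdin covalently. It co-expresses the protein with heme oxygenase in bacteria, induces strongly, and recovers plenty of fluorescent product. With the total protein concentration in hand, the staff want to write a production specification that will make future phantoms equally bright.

Equal amounts of protein need not contain equal amounts of chromophore. Occupancy is partly a property of the culture: rapid synthesis can leave a majority of chains unfilled, probably because biliverdin formation cannot keep pace. A published stoichiometry therefore cannot serve as a batch specification.

The most useful adjustment is weaker induction. Prepare one batch as usual and another with a tenth of the inducer. Examine each by denaturing intact-protein LC-MS, integrating over both the empty (apo) and loaded (holo) forms, which differ by about 583 Da. Given similar ionization, their deconvoluted intensities yield the occupancy, f = holo/(apo + holo). Any value above one half implies that some dimers hold two chromophores.

To fill remaining sites, try incubating the better-loaded batch with a tenfold molar excess of biliverdin, then repurify and remeasure. Chromophore absorbance per unit protein should rise as the apo signal falls.

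In smURFP, gentler induction can turn a small loaded minority into a large majority. The evidence is narrow, so iRFP713 requires its own comparison. The final specification should state both concentration and measured occupancy.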